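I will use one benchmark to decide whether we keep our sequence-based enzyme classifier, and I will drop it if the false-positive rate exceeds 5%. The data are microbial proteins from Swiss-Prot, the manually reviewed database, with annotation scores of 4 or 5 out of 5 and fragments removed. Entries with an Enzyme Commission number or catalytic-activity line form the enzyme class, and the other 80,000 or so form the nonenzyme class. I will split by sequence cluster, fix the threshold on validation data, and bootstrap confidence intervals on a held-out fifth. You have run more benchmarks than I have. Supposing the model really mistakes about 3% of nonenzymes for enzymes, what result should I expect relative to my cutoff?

A true error rate of 3% will appear as 3% only if the proteins labelled as nonenzymes really lack catalytic activity and the test is otherwise sound. Sampling noise is small. A held-out fifth contains about 16,000 negatives, giving a standard error near 0.13 percentage points. Even if clustering tripled that, 5% would remain about five standard errors away. Leakage and threshold tuning are also unlikely to matter, given the cluster split and separate validation data.

The labels are less secure. An entry becomes an enzyme through a positive annotation, whereas everything else becomes a nonenzyme by default. That remainder can include transposases, recombinases, nucleases and GTPases whose activity appears only in free text or ontology terms, along with proteins whose activity is undiscovered. Manual review and a high annotation score reduce the problem, but the score measures how much annotation an entry has and does not certify an absence of catalysis.

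Every hidden enzyme that the model correctly recognises is scored as a false positive. If it detects 90% of them and they make up 2% of the negative class, the measured rate is 1.8% plus 98% of 3%, or about 4.7%. The cutoff is crossed at roughly 2.3% contamination, or 1,800 of the 80,000 entries. Training on the same labels could lower detection, but even at 60% the crossing comes at 3.5%. Such levels are plausible, and bootstrapping would simply put a narrow interval around the inflated figure.

Expect a result above 3%, with a substantial risk that it reaches or exceeds 5% even though the model meets your standard. The upward bias is very likely, while crossing the cutoff is uncertain. Before deciding, have a random sample of a few hundred apparent false positives reviewed for independent evidence of catalysis, mixed with other negatives so that the reviewer is blind to the predictions. Apply the cutoff to the corrected rate.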